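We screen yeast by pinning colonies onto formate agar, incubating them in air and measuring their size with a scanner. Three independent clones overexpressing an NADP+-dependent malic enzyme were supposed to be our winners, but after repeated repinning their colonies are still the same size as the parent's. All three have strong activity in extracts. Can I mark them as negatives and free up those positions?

Not yet. On formate, added NADPH production may cause oxidative damage that hides a real advantage. Pin clones and parent onto agar containing 10 mg/L butylated hydroxytoluene and onto solvent-only agar, reducing the dose if parental colonies shrink. Calculate the engineered/parent size ratio on each. Call a hit when the antioxidant ratio reliably exceeds both one and the solvent ratio. Bigger colonies all round do not count. This does not hold in every lab, so stain your cells for reactive oxygen species, and withhold judgment if treatment leaves them elevated.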